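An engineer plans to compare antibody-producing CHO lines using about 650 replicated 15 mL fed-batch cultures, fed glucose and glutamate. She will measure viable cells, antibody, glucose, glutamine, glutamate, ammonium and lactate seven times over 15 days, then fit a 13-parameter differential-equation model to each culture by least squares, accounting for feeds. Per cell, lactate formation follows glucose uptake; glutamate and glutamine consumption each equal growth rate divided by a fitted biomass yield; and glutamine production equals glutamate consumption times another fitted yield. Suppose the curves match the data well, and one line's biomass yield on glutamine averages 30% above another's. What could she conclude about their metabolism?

Before reading the 30% as biology, you need to ask whether the measurements can determine that yield. Call the biomass yields on glutamine and glutamate Yq and Ye, and the yield of glutamine from glutamate p. At growth rate μ, each cell consumes glutamine at μ/Yq and produces it at pμ/Ye. The net rate is therefore μ(p/Ye − 1/Yq).

The cell counts give her μ, and the glutamate data give her Ye. The glutamine data then supply just one number, the term in brackets, for two unknowns. Because production and consumption both follow growth exactly, a change in Yq can be cancelled by a change in p at every time point. For example, in units where Ye is 1, a line with Yq of 1 and p of 0.5 has a net rate of −0.5μ. So does a line with Yq of 1.3 and p of about 0.27. The whole 30% difference can thus appear with identical glutamine curves.

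Ammonium could break the tie only if it were linked to gross glutamine consumption through independently known stoichiometry. Nothing described provides that, and a freely fitted ammonium yield would simply absorb the change. Glutamate feeds don't help, since modelled uptake still follows growth. Nor do 650 cultures, because each fit has the same ambiguity. Replicates may even agree closely because the optimiser uses the same starting values and bounds.

She cannot conclude that one line uses glutamine 30% more efficiently, or from that parameter alone that the lines differ at all. Fixing Yq at a range of values and refitting the rest should give essentially equally good fits. She should replace the two glutamine terms with one net coefficient and compare that, along with the glutamate yield, between lines. Separating true consumption from synthesis would take additional information, such as isotope tracing with labelled glutamine or glutamate.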